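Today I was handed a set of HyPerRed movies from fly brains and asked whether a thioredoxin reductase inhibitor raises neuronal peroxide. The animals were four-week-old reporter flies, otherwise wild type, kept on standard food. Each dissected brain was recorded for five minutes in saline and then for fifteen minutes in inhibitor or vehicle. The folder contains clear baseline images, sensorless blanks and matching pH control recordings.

I will use the ordinary baseline-normalized analysis and compare inhibitor with vehicle. For each brain, I will subtract background, average the saline period to obtain F0, and calculate (F − F0)/F0 through the recording.

I would worry about reporters going dark if one group had lived for days or weeks with impaired antioxidant metabolism. That history may extinguish sensors more than ageing alone, making stressed tissue look low in peroxide. Here, the inhibitor first reaches the tissue after dissection and stays for fifteen minutes. The flies are old, but both groups aged with normal metabolism, so any age-related fading is shared, and each brain supplies its own visible baseline. I have no reason to add an age series or late damage staining.

I will average the final five minutes to get one value per brain, then report the difference between treatments with a confidence interval. The vehicle traces will account for drift and bleaching. If the pH controls are steady, a larger rise with inhibitor can be read as increased peroxide.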